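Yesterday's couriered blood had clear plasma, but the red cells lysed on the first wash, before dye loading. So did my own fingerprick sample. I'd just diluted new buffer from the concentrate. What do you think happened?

Your new buffer is almost certainly at fault, most likely because it is too dilute. Clear plasma means the couriered cells arrived intact, and your fingerprick rules out shipping. Normal red cells only start to lyse at about half physiological salt strength, so look for a large error.

These are the possibilities, likeliest first:

1. The dilution or stock was wrong. You may have diluted a 1× bottle as though it were 10×, or made 1:100 instead of 1:10. Check the label and remake it, using 100 mL of 10× plus 900 mL of water.
2. The concentrate didn't supply enough salt. Cold stocks can crystallize, thawed ones separate into layers, and some recipes need NaCl added separately. Check the recipe, then warm and mix the whole bottle before measuring.
3. Detergent or disinfectant got in. Residue in the bottle or cylinder can lyse cells even at the right salt strength, so use fresh water and new plasticware.
4. The pH is far off. Some concentrates need adjusting after dilution, so bring the working buffer to 7.4. A brown lysate would suggest acid.

The quickest check is osmolality, which should be about 280 to 300 mOsm/kg, or conductivity compared with a good batch. Without a meter, set up three tubes containing 1 mL of trusted saline, 1 mL of suspect buffer, and 1 mL of suspect buffer plus 30 µL of 5 M NaCl. Add 10 µL of fresh blood to each, wait five minutes and spin. If added salt prevents the red supernatant, the buffer was hypotonic. If both suspect tubes lyse, check the pH, then suspect contamination. Should a careful remake also fail, replace the concentrate.

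Discard the lysed preparation, since the survivors are a selected population. Keep any unwashed courier blood at 4°C and run it as soon as the replacement buffer passes a fingerprick test, noting the extra delay. That same test is worth doing on every new batch.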